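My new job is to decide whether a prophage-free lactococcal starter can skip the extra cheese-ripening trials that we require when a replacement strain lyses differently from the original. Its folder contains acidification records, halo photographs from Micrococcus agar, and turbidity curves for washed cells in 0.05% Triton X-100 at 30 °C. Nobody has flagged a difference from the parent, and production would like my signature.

Every lysis curve here was recorded in detergent, which can conceal a membrane-dependent change. Halos can miss that too, so I cannot sign yet.

I will request three independent cultures per strain, each divided between plain and Triton-containing buffer at both 30 and 37 °C. Plain buffer at 37 °C matters most, since cells without detergent may barely lyse at 30 °C. If percentage OD loss differs there beyond culture scatter, and does so again another day, the ripening trials stay. Only they can show whether it matters in cheese.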